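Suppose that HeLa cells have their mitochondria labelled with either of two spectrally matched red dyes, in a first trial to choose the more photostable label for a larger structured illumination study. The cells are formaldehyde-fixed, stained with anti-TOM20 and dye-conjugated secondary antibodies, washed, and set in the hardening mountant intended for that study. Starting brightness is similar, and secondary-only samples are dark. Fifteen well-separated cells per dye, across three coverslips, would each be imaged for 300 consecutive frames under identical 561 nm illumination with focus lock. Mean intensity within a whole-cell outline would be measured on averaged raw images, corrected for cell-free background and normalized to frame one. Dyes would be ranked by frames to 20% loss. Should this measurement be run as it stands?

The ranking is valid if loss of measured intensity reflects loss of dye fluorescence under the conditions of the intended study. The first alternative is signal leaving the measured region. Fixation and a hardened mountant prevent mitochondrial movement, antibody labelling does not depend on membrane potential, and focus lock controls axial drift. A whole-cell outline tolerates small lateral shifts.

Background could also distort the curve. Cell-free subtraction removes camera offset and diffuse light, while the dark secondary-only samples show that autofluorescence and nonspecific staining contribute little. Unlabelled area within the outline dilutes the mean by a constant factor, which cancels on normalization. Averaging raw images evens out the illumination pattern and avoids reconstruction scaling.

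Next comes the fairness of the exposure. Spectrally matched dyes receive identical illumination and start at similar brightness, so neither is likely to appear stable merely because it is barely excited. Well-separated cells limit bleaching before their own recordings begin, and three coverslips allow preparation differences to be seen.

Photostability depends on chemical environment, so a hardening mountant could give a different ranking from buffer. Here, however, it is the mountant the larger study will use, making its effect part of the desired answer. Similarly, some early loss may reflect reversible dark states, but that signal is equally unavailable during consecutive structured illumination frames.

Finally, a dye might not lose 20% within 300 frames. If only one crosses the threshold, the ranking is still clear. If neither does, both are stable over that exposure, which is a useful result for a first trial.

None of these risks undermines the comparison, so the measurement should be run as it stands.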